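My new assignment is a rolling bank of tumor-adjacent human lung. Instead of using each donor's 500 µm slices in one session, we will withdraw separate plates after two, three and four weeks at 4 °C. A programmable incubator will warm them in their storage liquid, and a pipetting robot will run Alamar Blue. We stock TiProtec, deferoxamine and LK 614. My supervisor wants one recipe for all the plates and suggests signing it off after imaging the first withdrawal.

The recipe has to suit the last withdrawal, so I intend to leave out deferoxamine and LK 614. With these iron chelators present, I would expect similar metabolism at two weeks, about half the chelator-free activity at three and about a fifth at four. Signing off at the first withdrawal would miss that decline. Even live/dead imaging at four weeks would miss it, because membranes can remain intact in poorly functioning cells.

Perhaps the chelators take away iron needed during rewarming, but that is unproven. The evidence covers few donors and one metabolic assay, so I will check before filling the bank.

1. I will rest new slices overnight in culture medium and measure each donor's baseline on 4 mm punches, using the robot and reader settings planned for later.
2. I will randomize punches from the same slice across formulations and dates, allowing three per donor for each combination.
3. Each punch will receive 500 µL of TiProtec with 1% penicillin/streptomycin. Only the comparison group will also get freshly added 100 µM deferoxamine and 20 µM LK 614.
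4. The plates will stay at 4 °C, without solution changes, until day 14, 21 or 28.
5. The incubator will hold them at 37 °C for three hours in that same solution.
6. The robot will replace it with Alamar Blue in warm, phenol-red-free DMEM/F-12, and we will read after two hours alongside tissue-free blanks.
7. I will compute retained activity as 100 × (stored signal − blank) / (baseline signal − blank), compare formulations within donors and choose on the day 28 values.

Users also need to know that even chelator-free slices will probably have lost about half their activity by the final withdrawal. I will steer demanding experiments toward day 14, particularly fibrosis work, since fibrotic responsiveness has not been established beyond that point.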